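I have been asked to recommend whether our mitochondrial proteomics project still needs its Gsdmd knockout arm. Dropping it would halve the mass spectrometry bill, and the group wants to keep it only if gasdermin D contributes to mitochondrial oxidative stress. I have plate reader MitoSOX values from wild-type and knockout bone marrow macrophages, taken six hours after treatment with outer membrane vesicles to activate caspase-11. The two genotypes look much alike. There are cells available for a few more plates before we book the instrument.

My recommendation depends on whether similar wells mean similar cells. A well reports roughly the number of retained cells times the signal per cell. Wild-type cells rupture during pyroptosis and stop contributing, while knockouts persist. If half the wild-type cells were gone, twice the ROS per cell would look like no difference.

I need to prevent rupture while leaving GSDMD pores active, and glycine does that. Reading very early might miss the response, and selecting dye-excluding cells would discard those with open pores.

1. I will plate each genotype with and without vesicles, each with and without 5 mM glycine. Glycine goes in one hour before stimulation and stays in every solution through staining, washing and reading.
2. Before staining, I will measure supernatant lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). Everything rests on glycine bringing wild-type release down to about the knockout level. SYTOX cannot show this because it enters through pores.
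3. I will start with six hours, shortening the treatment or using fewer vesicles if release stays unequal.
4. I will load 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read in imaging buffer at 510/580 nm.
5. After subtracting blanks, I will divide by the unstimulated signal for the same genotype and glycine condition, then test the genotype-by-glycine interaction by two-way ANOVA across independent experiments.

The evidence for this approach is limited to infected mouse macrophages, so protection with vesicles needs confirming. I also need comparable cell counts, a baseline unchanged by glycine, and a smaller response with 20 µM MitoTEMPO added an hour before stimulation. I will image some wells for nuclear dye, since protected cells can still be permeable.

If glycine uncovers higher wild-type signal, I will recommend keeping the arm, although that would not prove direct mitochondrial damage. If signals stay equal with lysis matched, I have better grounds for dropping it at this time point.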